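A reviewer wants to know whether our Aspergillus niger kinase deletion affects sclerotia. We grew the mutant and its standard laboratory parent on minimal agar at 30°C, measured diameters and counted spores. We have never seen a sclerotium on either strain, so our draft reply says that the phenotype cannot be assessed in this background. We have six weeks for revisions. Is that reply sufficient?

Your parent was only grown on minimal agar, where its capacity for sclerotia stays hidden. It can make them abundantly on malt extract agar with 1% (v/v) Triton X-100, so run that test before replying. Pour new plates, as adding Triton to minimal or complete medium does not work. Spread about 25–100 conidia per plate, keep both strains at 30°C for six days, and count sclerotia per isolated colony. Use the same agar batch for both, and repeat about three times. A bare mutant is meaningful provided it grows adequately and the parent produces sclerotia. Recheck it on day 14.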